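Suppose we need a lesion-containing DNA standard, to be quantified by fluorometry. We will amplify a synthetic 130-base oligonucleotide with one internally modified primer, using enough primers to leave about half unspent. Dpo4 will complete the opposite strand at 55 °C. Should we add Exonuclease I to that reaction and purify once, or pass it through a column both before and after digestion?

The usual objection, that exonuclease leaves plasmid template behind, does not apply because the template is an oligonucleotide.

What matters is that the shorter route incubates the sample without ending its previous reaction. Enzymes take advantage of any such interval, so the material recovered differs from what went in. When nematodes are slowly opened in warm detergent and protease, for example, their RNA fragments, probably because nucleases have time to act. The yield looks normal all the same.

Our lingering enzyme is Dpo4, and its raw materials are the unspent primers and dNTPs. Any short duplexes that it makes may pass through the final cleanup and register in the fluorometer. We would overestimate the standard and so misjudge every sample measured against it.

Choose the second route. Dpo4 remains active at 37 °C, where primers pair through matches too short to hold at 55 °C. It extends them into dimers, which a single-strand exonuclease cannot destroy. Brief heating will not disable this thermostable polymerase, so remove it and the dNTPs on a column immediately after bypass. Bring the eluate to 1X ThermoPol buffer and add 0.5 µl of Thermolabile Exonuclease I per 100 µl. Incubate for 4 minutes at 37 °C, inactivate for 1 minute at 80 °C, and purify again. Omit the first column only when primers are undetectable after PCR.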